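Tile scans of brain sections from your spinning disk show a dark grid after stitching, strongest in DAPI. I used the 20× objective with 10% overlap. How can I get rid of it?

The grid is almost certainly uneven illumination. Each tile is dimmer at its edges, and on a spinning disk the falloff is often worst at 405 nm. Flat-field correction before stitching should rescue your existing scans.

- Estimate the shading from your raw tiles with the BaSiC plugin in Fiji, separately for each channel. It works best with many tiles that are mostly filled with tissue.
- If that leaves a pattern, image a uniform dye solution or fluorescent plastic slide with the same objective, channels and camera settings. Take the median of about 20 positions, subtract a dark frame from both reference and tiles, then divide each tile by the reference normalized to its mean.
- Restitch the corrected tiles with linear blending. Blending alone softens the seams but leaves the intensity error.

For new scans, crop to the central 70 to 80% of the camera field and increase overlap to 15 to 20%.

If the grid persists, look at the raw tiles. Shading appears in every tile, including the first, whereas bleaching leaves sharper dark strips only where an earlier tile was exposed. For bleaching, reduce laser power and exposure, and use an antifade mountant. If the shading is strongly lopsided, send us a raw tile so we can check the 405 alignment.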